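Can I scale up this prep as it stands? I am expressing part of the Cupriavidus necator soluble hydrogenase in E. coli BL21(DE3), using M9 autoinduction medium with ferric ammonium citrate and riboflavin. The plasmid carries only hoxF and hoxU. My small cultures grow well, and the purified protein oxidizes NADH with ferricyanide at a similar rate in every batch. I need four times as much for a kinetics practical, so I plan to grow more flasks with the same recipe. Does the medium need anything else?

Keep your recipe and grow more flasks.

The medium would need another look if you were making a complete [NiFe]-hydrogenase with its own maturation proteins, including HypA and HypB. BL21 imports nickel poorly, so you would then titrate NiCl2 from 1 to at least 100 µM. The complete soluble enzyme needs only 1 µM in M9 autoinduction, whereas the IPTG-induced regulatory hydrogenase can gain activity up to 100 µM. Results differ between labs for unknown reasons, so anyone making those enzymes should check the dose in their own strain.

Your plasmid, however, encodes only HoxF and HoxU. They form the diaphorase module, which uses flavin and iron-sulfur clusters. The nickel site belongs to HoxH, which you are not expressing, and electron transfer from NADH to ferricyanide does not require it. A nickel series would have no site to fill.

You can therefore scale up in the ordinary way.

1. Prepare four times as many flasks, keeping the flask size and fill volume the same so that aeration stays comparable.
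2. Add your usual iron and riboflavin, and inoculate from one fresh starter culture.
3. Use the temperature, shaking speed and harvest time that already work.
4. Purify as before, with enough resin for the extra material, and check both subunits on a gel.
5. Measure the initial rate in your usual assay and subtract a blank without enzyme. Divide the µmol of NADH oxidized per minute by the mg of protein in the cuvette to obtain U/mg. If you follow ferricyanide, remember that two molecules are reduced per NADH.

If the specific activity falls within the range of your earlier batches, pool the protein and divide it into aliquots for the class.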